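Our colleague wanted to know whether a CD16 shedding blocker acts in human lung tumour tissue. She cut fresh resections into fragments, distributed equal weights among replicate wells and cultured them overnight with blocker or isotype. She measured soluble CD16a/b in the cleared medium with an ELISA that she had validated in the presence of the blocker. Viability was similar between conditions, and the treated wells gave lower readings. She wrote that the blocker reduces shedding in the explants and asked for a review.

Her conclusion is reasonable. Tumour samples become misleading when surface CD16a on infiltrating cells is taken as a measure of cleavage. That staining also reflects synthesis and internalisation, and in treated mice it can fall under an effective antibody combination. For that reason, blood NK cells are the preferred way to demonstrate blockade in an animal.

She, however, measured receptor released into the medium. This is the product of cleavage, collected from matched tissue with an assay that tolerates the blocker. Her reading does not depend on how much receptor stays on the cells, so she needs no blood comparison to support it.

She should finish the analysis as planned. For each donor, she should average the replicate wells and calculate 100 × (1 − concentration with blocker / concentration with isotype). She should then make a paired comparison, treating donors as the independent units. The report should say soluble CD16a/b, since the assay does not distinguish the two forms or identify the cells that released them. With that wording, it can go forward.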